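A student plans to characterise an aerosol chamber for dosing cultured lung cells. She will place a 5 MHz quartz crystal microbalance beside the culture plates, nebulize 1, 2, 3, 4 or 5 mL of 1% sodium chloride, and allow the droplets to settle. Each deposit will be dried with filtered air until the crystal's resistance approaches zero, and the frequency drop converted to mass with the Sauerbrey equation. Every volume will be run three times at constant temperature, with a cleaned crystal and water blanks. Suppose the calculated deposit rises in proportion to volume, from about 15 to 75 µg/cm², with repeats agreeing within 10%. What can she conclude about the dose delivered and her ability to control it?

Let's first put the deposit on the crystal's scale. A 5 MHz crystal shifts by about 57 Hz per µg/cm², so we expect drops of roughly 850 to 4,250 Hz. These are easy to measure, yet below 0.1% of the resonant frequency, comfortably within the small-load range of the Sauerbrey equation.

We might worry that salt dries as separate crystals, whereas the equation assumes a uniform, rigid film. What matters, though, is that the deposits move with the surface and are spread fairly evenly across the sensing area. Our loads correspond to an average thickness of only about 0.07 to 0.35 µm, and small salt crystals grown from settled mist should adhere well. Enough slipping or retained brine to distort the mass seriously would normally increase damping or bend the calibration line. Here the resistance returns to near zero and the response stays proportional over a fivefold range, so any error is probably small.

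Could the line be straight but have an implausible slope? Each millilitre contains 10 mg of salt. Spread over a chamber floor of, say, 400 cm², that would give at most 25 µg/cm², so 15 would mean roughly 60% deposition. We would substitute her actual area, but the scale is sensible. A settling cloud should also load neighbouring surfaces similarly, making the crystal a reasonable proxy for the adjacent plates.

She can conclude that the chamber delivers about 15 µg/cm² of salt per millilitre nebulized at the sensor position, and that choosing the volume controls the dose from 15 to 75 µg/cm² with repeatability within about 10%. The microbalance is a suitable dose monitor for these deposits. If she moves to nanoparticle suspensions, she should repeat the linearity and resistance checks, since they may nebulize and adhere differently.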